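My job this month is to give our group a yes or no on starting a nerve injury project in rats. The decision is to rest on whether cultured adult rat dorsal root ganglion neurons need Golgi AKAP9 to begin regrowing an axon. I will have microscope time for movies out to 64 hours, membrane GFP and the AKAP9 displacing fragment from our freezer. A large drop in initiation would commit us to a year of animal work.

The obvious route is to film fragment-expressing cells and count those without axons, but the fragment reduces their long-term viability. I could end up recommending a year's work on the strength of dying neurons.

Why do they die? The fragment might accumulate at the Golgi, though that idea is untested. Losing Golgi AKAP9 might instead be harmful in itself. Either way I would start with CRISPR knockout, which is workable out to 64 hours. The second possibility does mean that knockout could just defer the damage, so I have to measure survival.

I will run BFP-marked Cas9 against AKAP9 beside a non-targeting guide at equal DNA, and stain for AKAP9 and GM130 at 24 and 48 hours. I will score living, initially axonless neurons blind, list deaths separately and track cells a day past the endpoint. Good survival would not identify the cause, since knockout may be slower and less complete.

I will recommend proceeding only if depleted neurons survive like controls, initiate less often and do so with two independent guides.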